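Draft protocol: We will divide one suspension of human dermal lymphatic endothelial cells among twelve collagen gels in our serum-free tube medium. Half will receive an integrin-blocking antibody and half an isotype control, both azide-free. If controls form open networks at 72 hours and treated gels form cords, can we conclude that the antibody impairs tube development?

Comments: Azide toxicity is the obvious objection, but neither antibody contains any.

A common medium also invites suspicion, since one setting can favour one of two unlike candidates. In neuroscience, the rule for choosing time points can decide whether recorded or simulated neurons show the cleaner pattern. Similarly, blood endothelial factors alone leave dermal lymphatic cells as cords, though they form tubes when forskolin, IBMX, SB239063 and tubacin are added.

That bias needs groups that start with different requirements. These come from one suspension, and open control tubes would show that the medium suits it. The conclusion would stand for these conditions.

1. Feed both groups as planned.
2. Fix together at 72 hours.
3. Score lumens and tube area, and attribute the deficit to the antibody.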